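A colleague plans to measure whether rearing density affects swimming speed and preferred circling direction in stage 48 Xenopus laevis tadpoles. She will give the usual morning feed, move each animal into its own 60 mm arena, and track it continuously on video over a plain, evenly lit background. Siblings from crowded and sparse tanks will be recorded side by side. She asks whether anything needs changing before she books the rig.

The morning feed deserves a moment's thought, because there is an assay in which it causes trouble. When tadpoles of this stage are asked to follow a rotating pattern, satiated animals often swim too little to be given a direction, and withholding food for 24 hours beforehand works. That advice comes from hands-on experience. Fullness itself may reduce swimming, but scoring at a single moment could also miss animals that move in bouts.

Her animals, however, will be tracked continuously in 60 mm arenas with no rotating pattern. Under those conditions, freshly fed tadpoles swim enough for both speed and circling direction to be measured. This holds whichever explanation accounts for the difficulty in the pattern test, so a fast would add a day of preparation to solve a problem she doesn't have.

She can proceed as follows.

1. Feed the crowded and sparse tanks as usual, keeping the interval between feeding and recording the same for both.
2. Confirm the stage of each tadpole, so that a difference in development is not mistaken for a difference in behavior.
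3. Fill the arenas to the same depth with the same medium at the same temperature, and place one animal in each.
4. Spread both groups across the positions on the rig, and give all animals the same settling time.
5. Track continuously for the same duration in every run.
6. Calculate each tadpole's speed and the share of its circling that is clockwise, using the whole recording.
7. Compare the two densities, allowing for the fact that animals from one tank share their rearing conditions.

The plan is sound as written. She should book the rig and keep the morning feed.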